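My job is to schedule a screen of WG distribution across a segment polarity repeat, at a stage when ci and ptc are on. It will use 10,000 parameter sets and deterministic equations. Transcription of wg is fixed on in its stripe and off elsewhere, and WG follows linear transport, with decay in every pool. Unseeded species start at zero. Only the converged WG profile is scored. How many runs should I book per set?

I needn't budget for run-to-run noise, because the equations are deterministic.

I do pause at giving zeros to things the embryo already expresses. In the full network that loses good parameter sets: while CN is catching up, WG can flip en on, and feedback preserves the mistake. But lasting damage requires a second stable state for the scored variables to fall into.

Do I have one? With wg transcription fixed, nothing that ci, ptc or en does can feed back on WG. Linear transport with a constant source and decay everywhere has exactly one steady state, approached from any start. My zeros can't affect the converged profile.

I'll keep them and book one run per set, 10,000 in all.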